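Deleting a sugar-supplying enzyme is meant to strip bacteria of the surface receptor for colicin N, an antibacterial protein. Yet treated cells leak potassium almost normally, possibly because a little receptor survives. Deleting the enzyme that attaches the sugar does stop the leak. A presumed negative therefore has to be tested in the readout being used.

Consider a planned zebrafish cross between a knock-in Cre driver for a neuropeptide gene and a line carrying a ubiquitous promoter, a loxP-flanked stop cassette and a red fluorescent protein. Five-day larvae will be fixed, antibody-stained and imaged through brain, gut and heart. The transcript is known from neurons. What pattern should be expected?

Here the presumed negative is every cell without Cre. The cassette, like the supply deletion, obstructs production while leaving it possible, and staining could reveal a small remainder. Expect red neurons, and possibly other cells that would be misread as new sites of expression.

Whether this fish line has such background must be checked. The precedent is the mouse reporter Ai65F, which can label tracheal, bladder and gut vessels without its recombinase, Flp. That unexplained signal should be treated as probable background, but it does not predict where a fish would glow.

Image all three organs in reporter-only siblings, keeping copy number, staining and exposure equal. Invoke current or developmental expression only for Cre-dependent label. Compare each tissue with in situ hybridization too, because good reporting in the brain would not exclude missing most expressing cells in the gut.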